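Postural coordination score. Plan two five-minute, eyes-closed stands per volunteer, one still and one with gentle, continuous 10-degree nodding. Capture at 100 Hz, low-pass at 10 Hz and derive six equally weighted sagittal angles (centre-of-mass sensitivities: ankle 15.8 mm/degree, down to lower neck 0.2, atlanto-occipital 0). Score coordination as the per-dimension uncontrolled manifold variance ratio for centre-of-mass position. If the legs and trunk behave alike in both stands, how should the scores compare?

The score divides variance per dimension in the five directions that leave the centre of mass unchanged by variance in the one direction that moves it. The concern is that motion at an insensitive joint enters the numerator whether or not other joints compensate. The atlanto-occipital axis lies entirely within that manifold, and the lower neck almost entirely.

In quiet stance, joint standard deviations of roughly 0.3–1 degree give perhaps 1–3 square degrees within the manifold. Sinusoidal nodding through 10 degrees adds about 12.5 square degrees, or about half that if shared equally between the two neck joints, and four times as much if the amplitude is ±10 degrees. It passes the 10 Hz filter untouched.

The denominator barely changes. Even if all the nodding occurred at the lower neck, it would add about 0.5 mm² of centre-of-mass variance, against roughly 15–25 mm² from ordinary sway.

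The nodding stand should therefore score much higher, roughly three- to tenfold or more, with no improvement in coordination. To compare coordination, recompute the score without the neck angles, where the stands should match, or compare each score with surrogates that shuffle joints independently, preserving their variances while removing covariation.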